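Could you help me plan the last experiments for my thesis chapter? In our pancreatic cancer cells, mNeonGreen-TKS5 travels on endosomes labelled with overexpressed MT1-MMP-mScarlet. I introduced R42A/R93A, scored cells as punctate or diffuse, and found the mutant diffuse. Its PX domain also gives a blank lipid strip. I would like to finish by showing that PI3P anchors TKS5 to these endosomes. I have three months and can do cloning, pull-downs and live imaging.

Spend your time first on splitting that mutant, because it disables two things. R42A accounts for the blank strip, yet largely preserves MT1-MMP association and endosomal localisation. R93A accounts for the diffuse cells: it still binds lipids fairly well but no longer associates with MT1-MMP. Combined, they make a modest lipid contribution look indispensable.

1. Clone R42A and R93A individually, and carry wild type and your double mutant alongside them.

2. Run lipid strips and MT1-MMP co-immunoprecipitations on all four, both full length and as isolated PX domains. Your endosome label is itself the leading candidate recruiter. Confirm that each single mutant keeps one activity, which also makes gross misfolding unlikely. Only then interpret its localisation.

3. Replace your scoring with intensity measurements. Segment endosomes in the mScarlet channel and measure mNeonGreen inside the masks, comparing cells with similar levels of both proteins. Expect a slight drop with R42A, which you would still have scored as punctate, and essentially no recruitment with R93A.

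4. Image wild type before and after adding the VPS34 inhibitor SAR405 at 6 µM, alongside a vehicle control. It depletes endosomal PI3P within 15 minutes. TKS5 at invadopodia relies on another lipid and should stay in place.

5. Remove endogenous MT1-MMP, then restore either the intact protein or one without its cytosolic tail, at equal levels. Start making these cells now. Leftover native protein can make a complete tail requirement appear minor.

If the mutants, inhibitor and tail deletion line up, write that MT1-MMP association and PI3P both contribute. If you run out of time with only the double mutant, write that an intact PX domain is needed and leave the lipid's role open.

Keep the discussion cautious. The evidence comes mainly from cancer lines overexpressing MT1-MMP, so try R42A at endogenous levels before generalising. Strips can overlook residual bilayer binding, which liposomes would let you check. Finally, say "associates with", because direct binding between the PX domain and the tail has not been demonstrated.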